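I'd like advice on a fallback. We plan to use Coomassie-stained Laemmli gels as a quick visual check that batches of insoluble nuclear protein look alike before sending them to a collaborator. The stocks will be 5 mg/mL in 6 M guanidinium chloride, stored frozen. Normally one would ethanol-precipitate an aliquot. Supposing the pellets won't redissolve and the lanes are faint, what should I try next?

Scarce protein is the obvious worry, but 5 mg/mL is ample for Coomassie.

Look instead at the step included only to prevent an incompatibility. Such precautions can become the main obstacle, while the reaction they prevent may leave enough analyte free to measure.

Your cleanup keeps guanidinium from precipitating dodecyl sulfate. Lanes can resolve despite that precipitate, probably because sufficient protein enters the gel ahead of it, so insisting on pellets could leave good batches looking poor.

Try the extracts without cleanup. Dilute 10 µL of every stock with 10 µL of water to reach 3 M, add 5 µL of 5× Laemmli buffer, boil and load equal amounts promptly. Apply 80 V. Once the wells contain precipitate and the dye has moved into the stacking gel, cut the power, rinse out the wells and change the running buffer in the gel compartment. Then run and stain as usual.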